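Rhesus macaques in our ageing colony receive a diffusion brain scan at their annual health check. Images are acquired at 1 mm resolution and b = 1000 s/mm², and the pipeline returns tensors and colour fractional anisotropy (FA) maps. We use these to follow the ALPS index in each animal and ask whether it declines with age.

Left–right fibres can cross a tract and inflate ALPS without visibly altering its colour or FA.

1. Map λ2/λ3, the middle eigenvalue over the smallest, because crossings raise it.
2. Blacken colour FA wherever it exceeds about 1.8, making suspect voxels visible.
3. Check that known crossings disappear and coherent tracts remain, then fix the cutoff. It comes from limited human evidence.
4. Keep projection and association regions wholly outside the black, so that fewer transverse axons contribute to Dxx.
5. Record conventionally placed values alongside, because masking may also remove perivascular signal.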